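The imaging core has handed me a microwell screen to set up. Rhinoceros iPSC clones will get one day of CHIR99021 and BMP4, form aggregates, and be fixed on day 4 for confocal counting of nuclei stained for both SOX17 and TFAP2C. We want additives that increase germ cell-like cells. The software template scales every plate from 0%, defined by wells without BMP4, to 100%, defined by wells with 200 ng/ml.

Those anchors worry me. Every well will contain cells already exposed to BMP4 and a WNT agonist. For some clones that may be sufficient, with later BMP4 only reducing specification. My supposed floor could sit above my ceiling. The template divides by their difference, so it would then rank helpful additives as harmful.

I will turn that scaling off and enter the BMP4-free wells as an experimental condition. Staining thresholds will come from undifferentiated cells and secondary-only aggregates.

Before screening, each clone gets a pilot at 0, 15, 75 and 200 ng/ml, with equal numbers of separate culture wells, since microwells sharing medium are not independent. I will record the double-positive fraction and the double-positive nuclei per aggregate, and confirm POU5F1, NANOS3 and low SOX2 in parallel samples. The additives will be screened at whichever dose does best, including none.

Little is known about how widely this suppression occurs, so I will repeat the pilot. BMP4 stays in the first day's medium, because germ cell specification still depends on BMP signaling.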